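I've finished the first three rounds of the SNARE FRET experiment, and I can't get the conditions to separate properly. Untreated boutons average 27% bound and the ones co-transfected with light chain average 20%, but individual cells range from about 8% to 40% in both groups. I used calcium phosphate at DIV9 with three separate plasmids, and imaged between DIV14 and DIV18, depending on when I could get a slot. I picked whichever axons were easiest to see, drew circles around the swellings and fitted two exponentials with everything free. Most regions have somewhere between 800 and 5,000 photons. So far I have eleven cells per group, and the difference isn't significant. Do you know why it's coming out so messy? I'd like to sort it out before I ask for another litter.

The biggest problem is probably the free fit. With 800 to 5,000 photons, two lifetimes and their amplitudes trade off against each other, so the bound fraction wanders. You can fix that without new animals. Fix the long lifetime from donor-only neurons, estimate the short one from pooled bright boutons, then hold both constant for both groups. Sum each cell's boutons to reach at least 10,000 photons. If the spread shrinks, fitting was the culprit. Mean photon arrival time makes a useful cross-check.

Next is the three-plasmid transfection. Bound fraction depends on acceptor supply, and some cells in your toxin group may have little light chain. If you have acceptor images, plot bound fraction against their brightness. Next time, put both probes on one 2A plasmid, checking that it cleaves, and use a light chain with a spectrally separate marker. Keeping separate plasmids is workable with about twice as much acceptor as donor and a preset brightness window. Confirm cleavage by staining sister coverslips.

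Boutons also give limited contrast. If your light chain cuts the unlabelled SNARE, the labelled two stay associated there, probably as binary complexes, so roughly half the signal can survive full cleavage. What disappears is the post-fusion cis signal, so measure the shafts in your existing images too. They should fall to near background, and if they don't, suspect poor light chain delivery.

Age and selection add more scatter. Synapses mature between DIV14 and DIV18, the easiest axons tend to overexpress most, and some swellings aren't synapses. Plot your current values by age and round to see how much those matter. Then book a two-day window, image both groups in each session, and choose moderately expressing axons blind to condition, ideally with a synaptic marker. Collect for longer to get more photons, rather than raising the power.

Finally, eleven cells is too few for this spread. If the standard deviation is around nine points, detecting a seven-point difference takes roughly 25 to 30 cells per group, across at least three cultures, with culture included in the analysis.

I'd refit first, including the shafts, then use the new spread to size your request for the litter.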